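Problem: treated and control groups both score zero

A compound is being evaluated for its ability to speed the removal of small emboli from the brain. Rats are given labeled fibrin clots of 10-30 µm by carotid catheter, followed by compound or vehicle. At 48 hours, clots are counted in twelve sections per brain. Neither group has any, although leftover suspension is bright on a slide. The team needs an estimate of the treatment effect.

Zeros in both groups can arise when the animals finish removing the clots before anyone looks. Untreated rats can clear small fibrin clots from vessels and parenchyma within a day, even though similar clots last for days in mice. By 48 hours, a useful drug and an inert one may look identical. Failed injections or dye lost in processing give the same picture, so these counts cannot measure the effect.

1. Report the existing result as no clots detected, with the amount of tissue examined.

2. Establish an earlier endpoint in vehicle-treated rats. Try collection immediately after injection and at 1, 3, 6 and 24 hours. This schedule is unvalidated, and support for fast clearance is limited, so use the exact preparation intended for the drug test. Larger or lysis-resistant clots may last longer.

3. Confirm that the immediate brains contain visible clots after routine processing.

4. Add a fixed number of differently colored polystyrene microspheres to each dose. They remain for days and reveal whether delivery worked. Drop animals with few or none, and use a low dose because spheres block vessels and make the barrier leak.

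5. In the same sections, calculate R as clots divided by spheres. Estimate the fraction remaining as R(t)/R(0). A drug that splits clots into countable pieces can inflate this value.

6. Compare compound and vehicle at a time when controls still retain plenty of clots, so that a reduction can be seen.

7. If location matters, use intravenous lectin and laminin staining to sort clots into those in the lumen, those outside it but within laminin, and those beyond laminin.

Spheres without fibrin, backed by a positive immediate control, indicate removal. They do not show whether breakdown happened inside or outside the vessel.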